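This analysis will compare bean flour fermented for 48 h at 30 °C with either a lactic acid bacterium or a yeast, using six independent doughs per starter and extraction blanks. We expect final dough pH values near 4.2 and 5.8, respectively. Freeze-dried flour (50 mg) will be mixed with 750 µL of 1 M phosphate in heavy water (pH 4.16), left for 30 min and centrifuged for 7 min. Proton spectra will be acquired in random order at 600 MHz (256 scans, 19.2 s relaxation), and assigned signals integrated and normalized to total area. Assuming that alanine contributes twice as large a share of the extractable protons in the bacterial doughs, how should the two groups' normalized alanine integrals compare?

Total-area normalization reports each signal's share of the observed protons, which is the quantity assumed to double. Differences in sugar consumption or acid production are therefore already included, and 19.2 s allows essentially complete relaxation of the alanine methyl signal.

The main concern is extract pH. Phosphate buffers weakly at 4.16, far from its pKa values near 2 and 7, so even at 1 M its capacity is only roughly 20 mM per pH unit. The flour's own buffering is comparable, and the yeast extracts could end up several tenths of a unit higher. Alanine, however, has pKa values near 2.3 and 9.7 and remains almost entirely zwitterionic. Its methyl doublet near 1.48 ppm should move by a few thousandths of a ppm at most, without changing area. Organic acids will move more, which would matter for narrow fixed bins but has little effect on assigned integrals or total area.

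Overlap with abundant lactate in the bacterial extracts is another possibility. Its main methyl doublet lies roughly 0.1 ppm away, well resolved at 600 MHz. A carbon-13 satellite may fall near alanine, but it carries only 0.55% of the lactate methyl signal. Even a twentyfold lactate excess would add only about 10%, too little to explain a doubling.

The normalized alanine integrals should therefore be about twice as large in the bacterial doughs as in the yeast doughs. This describes alanine's share of extractable protons, which need not equal its ratio per gram of flour.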